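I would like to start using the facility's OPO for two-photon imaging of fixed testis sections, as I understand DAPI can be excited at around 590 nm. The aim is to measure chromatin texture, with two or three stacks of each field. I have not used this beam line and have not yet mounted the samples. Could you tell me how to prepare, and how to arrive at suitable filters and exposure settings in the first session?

DAPI can be excited at 590 nm, but check the optics with the facility first. Standard two-photon dichroics and infrared blockers often pass 590 nm into the detectors. You need a dichroic that separates it from blue emission, a bandpass near 450/50, and blocking of at least OD 6 at 590 nm and any residual infrared. Your laser goggles must cover these too.

Stain with 1 µg/ml DAPI for 10 minutes, wash, and mount under a #1.5 coverslip in non-hardening antifade without DAPI. Include an unstained section and a spare stained one.

Use your highest-NA suitable objective, with roughly 80 nm pixels, 0.3 µm steps and 1 to 2 µs dwell. Starting at low gain, check a blank slide for laser leakage, then the unstained section for autofluorescence. On the spare, begin near 0.5 mW at the objective and increase until chromatin is clear, without clipping the bright sperm heads. Doubling power should give three to four times the signal. Stay below the power where this flattens.

Then take three consecutive stacks, aiming for under 5% fading and stable texture values. Compare two or three powers on fresh fields at matched photon counts. Below saturation, fixed DAPI's bleaching here tends to rise about as steeply as its signal, so more power with shorter exposure may save time with little extra fading, though this needs checking in your mountant. Keep the best settings throughout, since noise itself alters texture. If leakage or fading persists, use 700 to 750 nm with standard filters.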